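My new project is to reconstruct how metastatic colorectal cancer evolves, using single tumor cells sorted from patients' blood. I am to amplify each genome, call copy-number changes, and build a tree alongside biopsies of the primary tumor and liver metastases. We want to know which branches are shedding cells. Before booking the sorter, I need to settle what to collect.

The tree can only contain cells I sort, so the gate matters most. The customary choice is EpCAM-positive and CD45-negative. But in this very disease, some cells positive for both markers have copy-number alterations, which leukocytes lack. They are tumor cells, and that gate would send them to waste. CD45-positive cells account for roughly 20–40% of imaged circulating tumor cells in certain colorectal settings, though a particular draw may have none. I don't know whether they occupy their own branches, and I can't ask without collecting them.

First, I'll prepare mononuclear cells from 5 mL of blood, skip CD45 depletion, and apply Fc block.

Second, I'll combine CD3, CD14, CD16, CD19, CD20 and CD56 in one lineage channel, with separate channels for viability, EpCAM and CD45.

Third, I'll index-sort live, lineage-negative, EpCAM-positive singlets. CD45 becomes an annotation on each well. This wins back part of the missing population, with losses and purity that haven't been quantified.

Fourth, lineage-positive, EpCAM-positive events will get their own plate. CD3 and CD14 occur on tumor cells in some metastatic breast cancers, and CD16 on some imaged pancreatic ones, which is reason enough to check in my patients.

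Fifth, I'll image candidates before lysis to establish that each is one nucleated cell. A leukocyte can pass for a tumor cell in a picture, so I'll also sequence the same patient's leukocytes as the copy-number reference. Equal volumes of healthy blood will show my background.

Sixth, I'll oversort. Around three quarters may fail sequencing quality control, so twenty usable genomes means aiming for eighty candidates, if the blood supplies them.

If the CD45-positive gate looks empty, I'll test recovery by spiking in tumor cells grown for about 16 hours across a permeable insert from leukocytes, first verifying that they are CD45-positive and lineage-negative.

I'll book time for both plates for every patient and admit cells to the tree on the evidence of their genomes.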